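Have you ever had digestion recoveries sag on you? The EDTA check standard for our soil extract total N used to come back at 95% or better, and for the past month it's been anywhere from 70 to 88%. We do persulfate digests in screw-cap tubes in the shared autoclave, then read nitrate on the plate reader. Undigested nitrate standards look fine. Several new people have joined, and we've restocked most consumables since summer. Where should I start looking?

I'd suspect the persulfate first, since good nitrate standards point to the digestion.

1. The reagent may be weak or mismade. Prepare it fresh from another lot, check the NaOH recipe, and avoid overheating while dissolving.
2. New caps may leak, losing ammonia before it oxidizes. Weigh tubes before and after, and check that nobody loosens them for autoclaving.
3. The autoclave cycle may have changed. Confirm at least 30 minutes at 121 °C in an uncrowded load.

In one run, compare current and fresh reagent with old and new caps, using triplicate EDTA, digested nitrate and blanks. Low digested nitrate suggests digest pH is upsetting the color reaction. If only EDTA stays low throughout, try another autoclave. Flag this month's samples for redigestion.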